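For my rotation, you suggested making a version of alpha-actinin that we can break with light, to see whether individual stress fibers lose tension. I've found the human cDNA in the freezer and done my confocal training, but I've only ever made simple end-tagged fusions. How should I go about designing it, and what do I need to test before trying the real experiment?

I'd split it between the actin-binding domain and the first spectrin repeat, and rejoin the halves with AsLOV2 and Zdk2. This pair holds about 10 pN for minutes in the dark and separates in weak blue light. Alpha-actinin is an antiparallel dimer, so releasing the heads from the rod breaks the crosslink. A photocleavable PhoCl insert is simpler, but may release poorly even under tension.

Sequence your cDNA to confirm the isoform, then use UniProt and AlphaFold to choose two or three split sites in that neck, since some may impair function. Make head-mCherry-AsLOV2 and Zdk2-YPet-rod, with five to ten residues of flexible linker at each join and no internal stop codons. Use AsLOV2 V416L, whose slow rebinding limits reconnection between pulses. Gibson assembly makes this much like end tagging. Build a light-insensitive control (C450A, L514K, G528A, L531E, N538E), too.

First check that the unlit halves form the normal periodic pattern on stress fibers. Endogenous ACTN1 and ACTN4 could carry the load after release, so deplete them and confirm that siRNA-resistant halves rescue together but not alone. This also tests whether the pair is strong enough here. Next, try repeated 458 nm pulses, starting near 3 mW/cm², and find the lowest dose that separates the colors without making control cells retract.

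For the real experiment, use traction microscopy or loss of zyxin from the attached adhesions, with Y-27632 at 10 µM as a positive control. Find and image cells at 514 and 561 nm, since GFP or DAPI illumination will trigger release.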